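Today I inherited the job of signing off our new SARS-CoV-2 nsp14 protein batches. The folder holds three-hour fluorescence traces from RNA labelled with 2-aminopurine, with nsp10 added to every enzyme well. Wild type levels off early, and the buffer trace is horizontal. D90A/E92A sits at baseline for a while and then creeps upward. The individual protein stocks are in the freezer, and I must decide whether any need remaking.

My instinct says stray RNase, but repurifying would not remove activity belonging to the mutant. Whether it has any is unsettled: it may turn over slowly with nsp10, although some labs detect nothing. I need to test ours.

After confirming that the stocks were purified separately, I will assay nsp10, mutant and wild type individually, then paired, at identical concentrations for the full three hours. If one supposedly inactive component reproduces the creep, I suspect contamination. If only the mixture does, intrinsic activity is plausible, though I cannot exclude wild-type carryover. A gel will provide my cross-check.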